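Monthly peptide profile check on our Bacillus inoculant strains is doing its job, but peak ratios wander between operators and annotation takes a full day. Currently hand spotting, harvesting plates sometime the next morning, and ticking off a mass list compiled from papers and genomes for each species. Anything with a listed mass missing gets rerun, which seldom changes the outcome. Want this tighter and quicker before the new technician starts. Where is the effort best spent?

Put the effort into fixing culture age and automating annotation against each strain's own peaks. Harvest time is the likeliest source of wandering ratios, because peptide production changes quickly around the onset of stationary phase.

1. Fix the harvest. Choose one incubation time, say 24 hours within 30 minutes, with the same inoculum, medium, plate volume and sampling position.

2. Script the annotation. MALDIquant can recalibrate, pick peaks and match masses in minutes. Start with a signal to noise threshold of 5 and about 0.2 Da tolerance in reflector mode, then check against previous manual calls.

3. Replace species lists with strain lists. Papers and genomes predict compounds your strain may never make, and some products, such as bacillibactin, appear mainly in supernatants. That probably explains your unchanged reruns. Require only peaks seen in at least 90% of the strain's good historical runs.

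4. Narrow the rerun rule. Include a known producer in each batch to show that extraction and detection worked. Repeat only for a failed control, a weak spectrum, loss of one of that strain's core families or a strong new peak. Regrow from the master stock if the change persists.

5. Standardise spotting. Premix extract and matrix, spot 1 microlitre in triplicate and acquire automatically. Sum proton, sodium and potassium adducts before calculating ratios, since salt shifts their balance.

Before buying a spotter, have two operators spot one shared extract and their own harvests. It is only worth considering if the shared extract still disagrees. Run old and new procedures together once, then train the technician on the new one alone.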